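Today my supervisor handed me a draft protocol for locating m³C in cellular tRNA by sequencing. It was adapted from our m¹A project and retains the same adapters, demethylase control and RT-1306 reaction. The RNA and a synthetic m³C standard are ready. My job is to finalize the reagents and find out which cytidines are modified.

RT-1306 was evolved for m¹A, which does not make it the best reader of m³C. I will start with ProtoScript II, an M-MuLV derivative that nevertheless bypasses m³C with abundant misincorporation. I need its supplied buffer, 1 mM dNTPs and 10 mM DTT, with one hour at 42 °C followed by 16 hours at 35 °C for tRNA. Its edge over RT-1306 is small and may depend on buffer and sequence. Our standard can settle that if I count mutated read-throughs among all reads reaching the site, stops included.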